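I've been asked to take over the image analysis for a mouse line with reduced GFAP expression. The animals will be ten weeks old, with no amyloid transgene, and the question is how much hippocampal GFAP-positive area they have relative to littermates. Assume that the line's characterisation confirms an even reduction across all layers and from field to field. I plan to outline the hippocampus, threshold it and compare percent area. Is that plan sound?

What could make a single percentage the wrong summary? It would fail if some parts of the hippocampus gained signal while others lost it. That can happen in mice full of amyloid plaques, where overall coverage can end up under the wildtype value even though large clusters occupy more tissue. Different labs get different answers there, so with such animals I would check for myself by size-filtering the mask and reporting both measures by subregion.

My mice are young and have no amyloid transgene. More decisively, their change is confirmed to be spatially even, so there are no opposing shifts to cancel. I have also been asked only for positive area, which is exactly what total coverage measures. Extra tracing would add work and statistical comparisons without improving that answer.

That leaves doing the ordinary measurement well.

First, I'll stain mutants and littermates together, since a darker batch could pass for a genotype difference. A colleague can code the slides.

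Second, I'll take seven or eight sections per mouse, spanning bregma −1.34 to −3.80 mm, and photograph them with identical settings.

Third, I'll convert the images to 8-bit, outline each hippocampus and fix one threshold for the cohort. Coverage will be the positive area divided by the outlined area, multiplied by 100.

Fourth, I'll average the sections to get one number per mouse, because the animal is my experimental unit.

Fifth, I'll try three neighbouring thresholds. If the group difference changes direction, I'll lay the masks over the photographs and try to fix the segmentation or staining before drawing conclusions.

The plan is sound. I'll go ahead with whole-hippocampus coverage and report the difference between genotypes with its confidence interval.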